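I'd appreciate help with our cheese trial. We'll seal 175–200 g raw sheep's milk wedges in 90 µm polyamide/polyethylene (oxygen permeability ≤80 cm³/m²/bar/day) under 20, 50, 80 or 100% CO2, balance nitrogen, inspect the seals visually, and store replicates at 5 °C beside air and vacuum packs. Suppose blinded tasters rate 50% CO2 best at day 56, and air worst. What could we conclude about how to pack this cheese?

The first question is whether the packs keep their intended atmospheres. With roughly 0.04 m² of film and an oxygen difference of 0.21 bar, the stated permeability allows at most about 40 cm³ of oxygen to enter over 56 days. Permeability is normally rated near room temperature, so entry at 5 °C is more likely to be around 10 cm³. That arrives slowly, and the microbes in raw milk cheese will consume some of it. An air pack with a few hundred cubic centimetres of headspace, by comparison, starts with roughly 60 cm³. The gas packs should therefore remain low in oxygen, and because they share one film, permeation is unlikely to single out 50% CO2 as best. Visual inspection can miss fine leaks, but these would spoil occasional packs, and would have to cluster by treatment to change the ranking. A headspace reading at opening would identify them.

Carbon dioxide will also dissolve in the cheese and escape through the film, so the final mixtures will differ from those filled, and the richest packs may tighten or collapse. This can affect flavour and texture, but it is part of how each packing option really performs. It simply means that the treatments should be described by their initial gas composition.

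The result would support packing this cheese in 50% CO2 and 50% nitrogen as the best of the tested options for sensory quality after 56 days at 5 °C, using this film, wedge size and gas-to-cheese ratio, and would argue against packing in air. A plausible explanation is that this mixture restrains mould and oxidation while avoiding the off-flavours of higher CO2. The trial would not show that exactly 50% is the optimum, or establish microbiological safety or a longer shelf life.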